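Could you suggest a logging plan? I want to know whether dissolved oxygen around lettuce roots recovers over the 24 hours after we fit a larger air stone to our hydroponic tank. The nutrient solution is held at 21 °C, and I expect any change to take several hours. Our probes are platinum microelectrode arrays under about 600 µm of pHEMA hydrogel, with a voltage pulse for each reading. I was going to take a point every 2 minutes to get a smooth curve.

Take one point an hour. In air-saturated, protein-free buffer, pulsing these probes every 2 minutes makes their signal grow by roughly two thirds in a day. In your tank, such a rise would pass for the recovery you hope to see. Hourly reading cuts the drift in buffer about twentyfold and will still resolve a change lasting several hours. With roots present and oxygen varying, allow for drift in either direction.

1. Soak the probes in phosphate-buffered saline (PBS) for at least a day.
2. For every reading, apply −0.5 V against Ag/AgCl for 20 seconds and average the last 5 seconds.
3. Take a reading in air-saturated PBS at 21 °C.
4. Log the tank hourly, starting a few hours before changing the stone.
5. Repeat the PBS reading afterwards to measure the net change in sensitivity.

Expect the two PBS readings to be close, unless root material has fouled the probes and weakened the second. Report a recovery if the hourly tank signal grows by clearly more than the percentage difference between them.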